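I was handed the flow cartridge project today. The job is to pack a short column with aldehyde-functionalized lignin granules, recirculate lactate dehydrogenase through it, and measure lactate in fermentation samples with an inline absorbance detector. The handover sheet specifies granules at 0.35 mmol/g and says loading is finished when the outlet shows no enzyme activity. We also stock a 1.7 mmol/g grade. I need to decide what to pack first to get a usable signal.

What catches my eye is that the specified packing is mostly bare lignin. That hydrophobic surface can retain protein unaided, so a clean outlet tells me nothing about whether the enzyme survived. Fewer aldehydes sound gentler, yet they can mean far less activity, probably through greater contact with the backbone. Pumping the enzyme past the surface does not remove that risk.

I will pack the 1.7 grade first, with a 0.35 cartridge for comparison. Each gets 5 mg protein per gram and the same recirculation time. A third will hold granules reduced with sodium borohydride before loading. If enzyme disappears into that one too, I have noncovalent adsorption.

After washing, I will feed substrate at equal flow and low conversion. Activity per gram is outlet NADH concentration times flow rate, divided by packing mass, and that number decides.

If both working beds are weak and the blank binds heavily, I will coat with polyethyleneimine and watch for leaching over repeated runs. Support for the density trend is thin, and coating can alter mass transfer, so a better signal would not prove my explanation.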